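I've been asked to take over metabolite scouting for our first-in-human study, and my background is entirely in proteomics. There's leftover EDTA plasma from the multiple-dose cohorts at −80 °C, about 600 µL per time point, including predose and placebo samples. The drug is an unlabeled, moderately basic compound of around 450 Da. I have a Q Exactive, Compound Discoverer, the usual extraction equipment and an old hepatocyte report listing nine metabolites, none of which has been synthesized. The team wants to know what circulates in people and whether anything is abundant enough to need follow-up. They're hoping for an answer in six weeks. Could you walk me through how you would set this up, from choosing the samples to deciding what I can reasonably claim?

I would compare exposure-weighted pools by high-resolution MS. Six weeks is enough for tentative identifications and priorities, but not true abundances.

1. Confirm that consent covers this work. Choose the highest dose at steady state, with placebo and pre-first-dose controls.
2. Pool each subject's samples across one dosing interval, with volumes proportional to trapezoidal time weights (Hamilton pooling), then combine subjects equally. Reserve half the plasma, frozen and unpooled.
3. Precipitate 200 µL with three volumes of cold acetonitrile. Concentrate gently and compare with promptly injected, unevaporated extract, since N-oxides, acyl glucuronides and N-hydroxymethyl metabolites can degrade to parent or to an expected metabolite, such as the N-desmethyl.
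4. Run a 30-minute C18 gradient with 0.1% formic acid, 70,000 resolution and data-dependent MS2, in both polarities. Include singly charged ions, which proteomics methods exclude.
5. Use Compound Discoverer's expected and untargeted workflows, looking beyond the nine known metabolites. Check fragments against parent, and reject adducts and in-source products.
6. Request steady-state toxicology plasma now. Mix each animal pool with blank human plasma and vice versa, then compare each metabolite's response across species.

Report formulas, likely transformations and animal-to-human ratios. Peak area percentages are only a rough guide, because responses can differ tenfold or more. The ICH M3(R2) concern is a metabolite exceeding 10% of total drug-related exposure without adequate animal coverage, generally at least half the human exposure. Prioritize prominent, poorly covered metabolites for synthesis and quantification.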